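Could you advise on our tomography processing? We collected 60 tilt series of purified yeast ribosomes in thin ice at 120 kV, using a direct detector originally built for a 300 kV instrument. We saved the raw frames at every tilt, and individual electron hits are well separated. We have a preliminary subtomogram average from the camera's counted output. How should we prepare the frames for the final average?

I would recount them, treating small and large hits differently. Tilting changes nothing about how your sensor responds to slow electrons. Many leave a faint trail, probably through backscattering, which draws the intensity-weighted centroid away from the entry point. The brightest pixel locates these hits better, and keeping their whole footprint works better still.

1. Gain-correct and threshold the frames, then join connected pixels into events.
2. Record events of one to four pixels at their sub-pixel centroids.
3. For events of N pixels, where N is at least five, add 1/N to every pixel. Poorly located electrons then contribute less fine-scale noise.
4. Average the same subtomograms with fixed alignments under this rule and under centroid counting. Convert each half-map Fourier shell correlation (FSC) to a signal-to-noise ratio, 2FSC/(1 − FSC), and compare them.
5. If the new rule wins, repeat everything from motion correction, including tilt alignment.

The cutoff rests on one detector model. Check yours by reconstructing each event size at equal counts and finding where the FSC drops sharply.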